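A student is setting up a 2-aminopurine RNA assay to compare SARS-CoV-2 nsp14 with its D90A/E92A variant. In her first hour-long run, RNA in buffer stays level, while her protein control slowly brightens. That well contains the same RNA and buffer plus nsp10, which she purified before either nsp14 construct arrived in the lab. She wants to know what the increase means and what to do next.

The usual reading blames contaminating RNase, which can be premature when mutant nsp14 and nsp10 share a well. Fluorescence tracks released reporter, so, approximately, observed rate = background + contaminant cleavage + nsp14 cleavage. Labs differ over whether the last term vanishes for D90A/E92A, so such mixtures need their subunits tested apart and together.

Her well contains no nsp14, making that term zero. The level blank removes background, and nsp10 is not a nuclease. Contaminant cleavage remains, so the usual reading holds. She should repurify nsp10 with RNase-free reagents and confirm that it reads flat.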